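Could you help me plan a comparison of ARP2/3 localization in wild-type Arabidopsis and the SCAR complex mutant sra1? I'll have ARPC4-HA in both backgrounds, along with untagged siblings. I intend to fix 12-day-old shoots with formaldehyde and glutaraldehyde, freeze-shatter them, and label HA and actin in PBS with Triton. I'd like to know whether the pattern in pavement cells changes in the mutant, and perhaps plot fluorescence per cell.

The main change is to put an MBS crosslinking step before your aldehydes. Without it, expect ARP2/3 to be lost in the Triton solutions, so that two similarly dim genotypes would tell you little. This advice comes from practical work with ARPC4-HA, and it applies despite the complex's resistance to 1% Triton in crude microsomes.

Process all the lines together. Make PEM from 100 mM PIPES, 10 mM EGTA and 4 mM MgCl₂ at pH 6.9, and add 0.05% Triton for steps 1 to 3. Dilute MBS from dry DMSO immediately before use. Fix at room temperature, and allow no Tris, glycine or thiols in either fixative.

1. **Soak the shoots in 400 µM MBS for 20 minutes.**
2. Transfer them to 200 µM MBS, 2% fresh formaldehyde and 0.5% glutaraldehyde for an hour.
3. Give them two 10-minute washes.
4. Blot them, sandwich them between slides, freeze in liquid nitrogen, and shatter between cold blocks.
5. Shake gently for an hour in PBS, pH 7.4, with 0.1% Triton.
6. Give two five-minute washes in staining buffer, which is PBS with 0.05% Triton and 50 mM glycine.
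7. Leave overnight at 4°C in that buffer with rat anti-HA 3F10 at 1:200 and mouse IgM anti-actin JLA20 at 1:400.
8. Give three 10-minute washes, then leave overnight at 4°C with Alexa 488 anti-rat at 1:200 and rhodamine anti-mouse IgM at 1:400.
9. Finish with two buffer washes and one PBS wash, each of 10 minutes, and image within two days.

Use actin labeling to find the cells that antibodies reached. In wild type, expect granular patches of HA signal, often with bright puncta and nuclear staining.

Actin tends to be poorly preserved in sra1, so leave out the intensity plot. Show representative cracked cells from both genotypes at identical settings, and describe their patterns qualitatively.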